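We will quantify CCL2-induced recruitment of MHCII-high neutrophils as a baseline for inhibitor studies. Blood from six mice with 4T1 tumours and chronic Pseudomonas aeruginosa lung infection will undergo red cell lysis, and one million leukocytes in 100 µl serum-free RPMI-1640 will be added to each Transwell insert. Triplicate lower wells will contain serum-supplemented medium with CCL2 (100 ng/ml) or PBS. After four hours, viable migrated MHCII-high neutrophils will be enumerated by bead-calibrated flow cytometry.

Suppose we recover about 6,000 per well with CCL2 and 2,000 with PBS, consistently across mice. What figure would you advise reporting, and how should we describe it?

Report a net CCL2-induced recruitment of about 4,000 MHCII-high neutrophils per well, a threefold increase over PBS, and give both raw counts. Suitable wording would be: "In Transwell assays of mixed blood leukocytes, CCL2 (100 ng/ml) increased recovery of viable migrated MHCII-high neutrophils from about 2,000 to 6,000 per million input leukocytes over four hours." Average the triplicates, calculate the difference for each mouse, and present the mean and confidence interval with n = 6.

Subtraction is appropriate because the PBS wells capture spontaneous movement and attraction towards serum. Both conditions share that serum gradient, the same cell preparation and the same counting method, so the extra cells are attributable to adding CCL2. Reporting all 6,000 as induced recruitment would overstate the response by half.

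Because the cells are unsorted, CCR2-bearing monocytes could respond to CCL2 and release signals that help move neutrophils. That would matter if you were claiming that CCL2 acts directly on a neutrophil receptor. Your aim, however, is to measure how much recruitment CCL2 induces, and the figure is 4,000 whether or not other leukocytes relay part of the signal. The inhibitor wells will contain the same mixture, so this is the appropriate baseline and there is no need to sort the cells for it.

For the inhibitor studies, run CCL2 and PBS wells with both vehicle and inhibitor for each mouse, and express inhibition as the reduction in the net response. If background stays at 2,000, a fall from 6,000 to 4,000 cells represents 50% inhibition, and a fall to 2,000 represents complete inhibition.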